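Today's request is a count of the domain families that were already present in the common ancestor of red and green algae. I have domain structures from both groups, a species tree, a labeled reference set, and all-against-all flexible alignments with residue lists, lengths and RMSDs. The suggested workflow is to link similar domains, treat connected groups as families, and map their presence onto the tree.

The count depends on the links. One false link can fuse two families, or make a red-only family and a green-only family look like a single ancient one.

That makes me wary of the RMSD column. It describes structures after bending, and unrelated domains have enough similar fragments to be bent into good agreement, even when bends are costly. I need a score that retains overall arrangement.

So before clustering, I'll reuse each residue list on the unbent Cα coordinates, do one least-squares superposition of all N pairs without outlier removal, and record that RMSD. A link will require a low s = RMSD − mN. The reference set will fix the slope and cutoff that exclude the most unrelated pairs at my chosen sensitivity. I'll test on reserved superfamilies, with hard decoys tallied separately.

Only then will I map families, repeating at nearby cutoffs to see whether the count holds. I'll also review clusters joined by one link, since unrelated domains sharing a fold might survive, and look for families split by hinge motion.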